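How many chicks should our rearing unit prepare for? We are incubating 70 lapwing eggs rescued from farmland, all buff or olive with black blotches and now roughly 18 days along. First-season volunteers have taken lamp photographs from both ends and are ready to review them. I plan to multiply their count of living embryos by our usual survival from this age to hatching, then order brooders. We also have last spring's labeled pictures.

Your forecast depends mostly on how that count is made. If volunteers need to see vessels, the blotches may hide enough of them to leave you short of brooders. Blood rings can be just as elusive.

Ask them instead to count an egg as living when the bright air pocket at its broad end has a clean, smooth border. A fuzzy border suggests death or infertility. Reshoot unclear pictures, and settle borderline eggs by looking for a solidly dark, sharply outlined shadow at the narrow end.

The cue is borrowed from limited ibis evidence, so use last spring's successful eggs to verify that the border is clear by Day 18. Then test each volunteer blind on known cases that were not used for training, recording how often living and dead embryos are each recognized.

Multiply each volunteer's live count by your survival rate to obtain a range of forecasts. Expect disagreement, and allow spare capacity if they missed living embryos in the test. Keep all eggs incubating until someone experienced has candled the suspected failures.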